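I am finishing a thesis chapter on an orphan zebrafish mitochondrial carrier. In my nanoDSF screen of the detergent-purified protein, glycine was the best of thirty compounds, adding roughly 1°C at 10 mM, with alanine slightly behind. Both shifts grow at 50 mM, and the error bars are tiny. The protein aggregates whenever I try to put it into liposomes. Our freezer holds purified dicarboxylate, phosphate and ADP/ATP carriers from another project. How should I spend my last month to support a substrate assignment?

Spend it on those three proteins in the freezer. So far you have changed only the compound, which cannot tell you whether the response belongs to your carrier. Nonspecific stabilization by glycine or alanine can reach around 0.5–1°C at 10 mM, repeat precisely and increase with dose, while the rest of a library does nothing.

Bring all four proteins into the same buffer, detergent and lipid as far as they tolerate it. Measure each alone and with each amino acid at 10 and 50 mM, using independent preparations for the uncertainty. Work out treated minus untreated Tm protein by protein, then compare at equal concentrations.

A shift confined to your carrier, or well above the others, supports binding. Since reconstitution fails, seek knockout or metabolomic evidence before assigning a substrate. If all four rise similarly, write that the stabilization is probably nonspecific and that the screen found no convincing candidate, then try additional metabolites. The effect has been examined in few carriers, so let your own comparison decide instead of treating one degree as a threshold.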